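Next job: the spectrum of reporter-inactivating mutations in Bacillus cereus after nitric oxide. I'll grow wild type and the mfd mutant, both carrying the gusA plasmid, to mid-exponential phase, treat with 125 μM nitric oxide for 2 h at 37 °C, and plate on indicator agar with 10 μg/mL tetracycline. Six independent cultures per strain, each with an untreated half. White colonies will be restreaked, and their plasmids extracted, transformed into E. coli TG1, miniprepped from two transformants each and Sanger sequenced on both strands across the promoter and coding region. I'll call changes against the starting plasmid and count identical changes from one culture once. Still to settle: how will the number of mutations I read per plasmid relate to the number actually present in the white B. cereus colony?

What does my trace actually report? It is the consensus of a plasmid population descended, usually, from one molecule that entered TG1. Could E. coli add changes? At roughly 10⁻¹⁰ to 10⁻⁹ errors per base per generation, 2 kb copied for about 30 generations gives under 10⁻⁴ mutations per lineage, and late errors would be too dilute to see. To inflate my counts, that would need to be hundreds of times higher. TG1 is mismatch-repair proficient, the original nitric oxide lesions will have been repaired or diluted during colony growth, and an E. coli error would appear in only one of my two transformants.

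Could sampling two molecules hide mutations? With a multicopy plasmid it could, but intact gusA copies give colour, so a colony that stays white on restreaking has essentially lost them. The likeliest route is one mutant plasmid taking over by segregation, and two independently inactivated versions in one lineage should be rare. If there were no reporter mutation at all, and whiteness came from a host defect, I'd read the starting sequence and score zero.

So I expect the count to match essentially one for one within the sequenced region, usually with a single inactivating change per plasmid. I'll accept changes shared by both transformants, including multiple ones, as present in the B. cereus colony, and resolve disagreements by sequencing a PCR product from that colony. The count omits backbone and chromosomal mutations, and attributing changes to nitric oxide rests on comparison with the untreated halves.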